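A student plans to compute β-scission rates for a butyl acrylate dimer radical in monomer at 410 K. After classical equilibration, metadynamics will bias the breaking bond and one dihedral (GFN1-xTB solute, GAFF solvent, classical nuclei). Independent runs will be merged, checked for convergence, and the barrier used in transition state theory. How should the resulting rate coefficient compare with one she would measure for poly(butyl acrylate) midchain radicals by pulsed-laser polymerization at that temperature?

Let's start with what the electronic method was built for. GFN1-xTB was fitted to geometries, vibrational frequencies and noncovalent interactions, largely for closed-shell molecules near equilibrium. To get a rate, we need it to describe a radical with one C–C bond half broken and a double bond half formed. That lies outside its training, and its standard form has no spin polarization.

How much error can we afford? At 410 K, RT is 0.81 kcal/mol, so 1.9 kcal/mol changes the rate tenfold. Errors of roughly 5 to 10 kcal/mol are plausible here, meaning a factor of hundreds to a hundred thousand or more. Merged runs can converge beautifully because they all sample the same wrong surface.

We also replace a polymer with a dimer and neglect nuclear quantum effects and recrossing. If the dimer reproduces the tertiary radical site, these probably cost factors of a few each, which is minor by comparison.

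So we should expect disagreement with the pulsed-laser value, possibly by orders of magnitude. The computed rate is more likely too low, since the method tends to overbind covalent bonds, but the sign needs checking. She should recalculate reactant and transition-state energies with coupled cluster or a validated hybrid functional, then correct the free energy profile before comparing.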